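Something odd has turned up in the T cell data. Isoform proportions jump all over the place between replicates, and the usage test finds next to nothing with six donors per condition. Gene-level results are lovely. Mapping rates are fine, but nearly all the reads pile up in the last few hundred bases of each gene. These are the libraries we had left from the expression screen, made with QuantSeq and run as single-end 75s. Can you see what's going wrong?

The problem is the library type. QuantSeq deliberately sequences one fragment per transcript, next to the poly(A) tail, so your pile-up is exactly what it should produce. That gives excellent gene counts, but isoforms sharing a 3' end look identical. The quantifier divides their reads almost arbitrarily, which explains the jumping proportions and the empty test. Deeper sequencing or more donors won't fix it, and the result says little about whether splicing changes.

You can still test alternative polyadenylation and last exon usage, which is worthwhile in T cells because activation often shortens 3' UTRs. Trim adapters and poly(A) tails, align with STAR, and count reads in 3' end peaks matched to PolyASite or PolyA_DB. Discard peaks just upstream of genomic A-rich stretches (say, six consecutive As, or seven in ten bases), which often reflect internal priming. Keep genes with at least two sites, each with roughly 10 reads in six samples, and test with DEXSeq, including donor in the usage model if samples are paired. Check which kit you used, since REV reads mark the cleavage site directly, while FWD reads mostly fall upstream and resolve nearby sites poorly.

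For internal splicing, you need new libraries from the original RNA. I would use stranded, full-length poly(A) libraries with paired 100 or 150 base reads, at about 50 to 60 million pairs per sample, keeping all six donors. Aim for a RIN of 8 or so, and use ribosomal depletion if the RNA has degraded, since poly(A) selection would bring the 3' bias back. Long reads are better if you need complete isoform structures, while RT-PCR across the alternative exons is cheapest for a few candidates.

Keep your gene-level results, but check that they weren't corrected for transcript length, because QuantSeq counts don't scale with it. With Salmon and tximport, use the raw summed counts without the length offset.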